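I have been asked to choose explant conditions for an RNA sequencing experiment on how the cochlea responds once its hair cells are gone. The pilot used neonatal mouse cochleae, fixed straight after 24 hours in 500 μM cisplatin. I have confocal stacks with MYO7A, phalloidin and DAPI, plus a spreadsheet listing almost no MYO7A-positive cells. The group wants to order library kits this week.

First I need to know whether those hair cells are really gone. This exposure can leave them intact with barely detectable MYO7A, probably by blocking protein synthesis, so we could end up sequencing tissue that is still full of hair cells. I will recount the stacks, accepting every phalloidin-labeled bundle or cuticular plate above an intact nucleus, whatever its MYO7A signal. I will also request parallel explants given 24 drug-free hours, by which time staining should be almost fully back. If the cells are still there, we need another condition before ordering anything.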